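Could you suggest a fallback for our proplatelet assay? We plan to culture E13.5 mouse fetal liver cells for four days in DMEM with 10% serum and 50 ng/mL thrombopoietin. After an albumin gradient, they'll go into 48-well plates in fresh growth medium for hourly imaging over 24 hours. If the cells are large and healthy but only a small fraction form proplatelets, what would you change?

I'd look at where you carry the growth conditions over into a different task. Signals that keep cells cycling are useful while they develop, but can get in the way of a last step that favours a pause.

Your cells need rounds of endomitosis to become large, whereas nearly all proplatelet formation happens in G1. Fresh serum probably pushes them out of that phase, and a low count would then understate what they can do.

Leave the four days of maturation alone, but withdraw serum immediately after enrichment. Wash gently without it, resuspend in warm, serum-free DMEM, and start imaging. This can raise the fraction forming proplatelets within the day, apparently by G1 arrest. Should you move to marrow, it works there even without the hirudin that those cells usually need.

Not every lab sees a benefit, so divide at least three independent preparations between complete and serum-free medium, holding thrombopoietin constant. Confirm that the extensions are beaded and rich in tubulin. Record viability and absolute counts too, because losing round cells would raise the percentage by itself.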